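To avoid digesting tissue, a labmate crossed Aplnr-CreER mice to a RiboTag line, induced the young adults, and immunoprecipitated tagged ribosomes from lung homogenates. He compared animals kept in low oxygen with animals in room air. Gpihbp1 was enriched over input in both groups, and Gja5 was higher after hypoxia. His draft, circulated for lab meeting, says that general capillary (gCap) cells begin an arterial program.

The draft goes beyond what the pulldown shows. Ribosomes come from every recombined cell, and this driver reaches parts of the arterial and venous tree as well as gCap cells. Those vessels account for about 4% of labeling seen in sections, possibly more with their smallest branches. Their contribution to his RNA is unknown.

More labeled arterial cells, or more Gja5 within them, could explain the increase. Enrichment of Gpihbp1 shows no absence of other vessels, and even labeled venules carry that transcript.

His first priority is in situ hybridization for Gja5 with staining for the ribosome tag, scoring capillaries separately from arterioles in both conditions. A homogenate cannot be gated, so further support would need intact cells from reporter mice. He could sequence them individually or test a CD157⁻ Kit-high subset of CD31⁺ GFP⁺ cells. That unproven gate needs fluorescence-minus-one controls, depletion of independent arterial and venous markers, and revalidation after hypoxia.

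For now, he should report increased ribosome-associated Gja5 in gCap-enriched Aplnr-lineage endothelium.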